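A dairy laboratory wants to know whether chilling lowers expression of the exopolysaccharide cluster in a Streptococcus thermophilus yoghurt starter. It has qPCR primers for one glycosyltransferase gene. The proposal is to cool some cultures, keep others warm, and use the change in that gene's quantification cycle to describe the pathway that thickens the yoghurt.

Start with how a quantification cycle, Cq, arises. If the target doubles each cycle, then for gene g,

Cq(g) = b(g) − log2[L × N(g)],

where N is the abundance of its RNA, L reflects how much sample was loaded, and b is a constant for the assay.

Using marker m for the pathway assumes that chilling multiplies every N by the same factor. The marker's Cq contains no information about that assumption. Such agreement fails in RNA-seq of the microcystin cluster in one nitrogen-starved Microcystis strain, where genes read up, down or unchanged as product per cell sinks. For a chilled starter, it has to be tested.

Subtract two genes within one sample, and loading cancels:

D = Cq(g) − Cq(m) = b(g) − b(m) − log2[N(g)/N(m)].

Subtract warm from chilled, and the assay constants cancel too:

S = mean D(chilled) − mean D(warm) = −log2[F(g)/F(m)],

where F is each gene's fold change. Matching responses give S = 0, and one cycle represents a twofold mismatch.

To apply this, choose the marker, a second synthesis gene and a distant export gene. Verify primer efficiencies. Prepare random-primed cDNA from at least three chilled and three time-matched warm cultures, including controls without reverse transcriptase. Decide how large a shift would matter, then calculate S and its confidence interval for each gene pair, treating cultures as the replicates.

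Wide intervals call for more cultures. Intervals that exclude a meaningful shift support the marker for these genes and conditions only, since all three could miss a response elsewhere. A clear shift shows disagreement without revealing why.

If there is a shift, or the claim must cover the entire pathway, measure every gene by strand-specific RNA-seq. Daily sampling at a fixed time through chilling and rewarming is thorough, though not proven better than less. Take polysaccharide per cell and a cold-stress indicator with each sample, and report every gene against the polysaccharide.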